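Dear student,

A label fixes only some properties of a material, and results can follow the others. One lot of the respiration inhibitor antimycin A can stop heart-derived cells dividing while others barely slow them. Nobody knows why, and repeating the experiment from that vial only repeats its peculiarity.

Similarly, two lots of a starch-digesting enzyme with equal labelled activity can leave very different amounts of wholemeal starch undigested, possibly because flour hinders one of them. In both cases, a property of the bottle passes for a property of the sample.

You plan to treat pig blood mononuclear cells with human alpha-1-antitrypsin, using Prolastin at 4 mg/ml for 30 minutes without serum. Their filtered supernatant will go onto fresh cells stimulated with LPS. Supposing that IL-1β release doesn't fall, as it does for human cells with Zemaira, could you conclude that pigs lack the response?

Your product changes along with your species, so, as with the flours, you could blame the sample for the reagent's shortcomings.

In human cells, suppression tracks the protein's free Cys232 thiol, although causation is unproven. Zemaira, purified with a reducing step, has plenty. Prolastin has little and gives little or no suppression, reversing the ranking for ATP-triggered release. For pigs this is only a suspicion, so measure thiols per molecule in both products after buffer exchange. Then test both on each animal's cells, with Zemaira on human cells as your positive control, before claiming a species difference.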